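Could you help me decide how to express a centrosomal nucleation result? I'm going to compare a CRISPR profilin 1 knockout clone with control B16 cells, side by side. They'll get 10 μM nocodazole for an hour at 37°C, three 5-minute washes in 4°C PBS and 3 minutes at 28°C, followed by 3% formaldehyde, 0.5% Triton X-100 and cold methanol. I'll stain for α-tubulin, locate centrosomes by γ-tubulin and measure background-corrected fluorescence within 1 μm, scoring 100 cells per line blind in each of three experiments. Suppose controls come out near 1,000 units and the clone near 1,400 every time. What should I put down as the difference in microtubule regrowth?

I first want to know whether the signal represents newly grown polymer. No time-zero sample is listed, so could the knockout simply retain more microtubules? An hour in 10 μM nocodazole followed by fifteen minutes of cold washing should remove nearly all cytoplasmic microtubules, and the cold holds back regrowth while the drug leaves. Survivors would have to supply 400 extra units within that small region, which seems unlikely after both treatments.

Centrioles do survive and contain α-tubulin, so they add a baseline that local background correction won't remove. However, I expect a three-minute aster to dominate the staining. If both lines had an illustrative baseline of 100 units, the increase would move from 40% to about 44%, leaving the interpretation intact. A sample fixed before warming would refine that figure.

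I also wonder how far I can generalise from one clone. The repeats establish a reproducible difference between these lines, while assigning it firmly to profilin 1 would take a rescue or another clone. That limits the attribution without altering the measurement.

I would put down about 40% greater centrosomal microtubule regrowth in the knockout clone, or 1.4 times control, measured as background-corrected α-tubulin fluorescence within 1 μm of the centrosome after three minutes at 28°C. I would normalise to the control within each experiment and show the three ratios with their mean and spread. That is consistent with enhanced nucleation, although I would keep the fluorescence definition because intensity reflects both microtubule number and early growth.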